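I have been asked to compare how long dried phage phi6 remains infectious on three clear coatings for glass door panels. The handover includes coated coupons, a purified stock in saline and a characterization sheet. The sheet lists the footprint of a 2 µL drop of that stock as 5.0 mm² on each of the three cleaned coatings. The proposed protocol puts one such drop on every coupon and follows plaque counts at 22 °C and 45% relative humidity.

Before accepting identical drops, I want to be sure they make equivalent deposits. They fail to do so when liquid beads on one surface and spreads on another. The same dose then dries at different numbers of infectious units per wetted area, and the denser deposit tends to stay detectable longer, whatever the coating does chemically.

Here the drop covers 5.0 mm² on all three, measured with the very liquid and volume I will use. Equal doses over equal footprints give equal densities, so spreading cannot favor any coating. I have no reason to adjust concentrations or confine the drops, and I will run the protocol as proposed.

I will load replicate coupons from one tube, starting several logs above detection, and recover a set immediately. The others will be sampled until plaques no longer appear. Then I will fit log titer against log time, leaving out time zero and allowing curvature, and compare when the curves reach the same detection limit, with confidence intervals. I can read a clear difference as an effect of the coatings under these conditions.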